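When immunologists want to know what abdominal macrophages do, they kill them with a local injection of clodronate liposomes and see what changes. But the liposomes reach the bloodstream, and even a small dose destroys most of the liver's macrophages too. Notice the general problem: the experiment reports on everything the treatment reached, whatever you were aiming at.

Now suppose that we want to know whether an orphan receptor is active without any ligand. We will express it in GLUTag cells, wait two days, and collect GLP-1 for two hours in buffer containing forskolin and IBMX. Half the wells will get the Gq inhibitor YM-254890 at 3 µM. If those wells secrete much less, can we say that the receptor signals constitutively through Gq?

Once again, we would be handing an entire loss to one suspect, when a treatment that hits two contributors removes their combined output. Our receptor stands where the abdominal macrophages stood, and the response to forskolin/IBMX is our liver.

Nothing is draining anywhere this time, and the mechanism is unknown. But YM suppresses forskolin/IBMX-evoked secretion in GLUTag cells that lack our receptor altogether. We could announce constitutive activity for a completely silent protein.

Could you just use less? Suppression is strong at 3 µM and still present at 100 nM, so change the stimulus. Start with 300 nM of the phorbol ester PMA, whose response YM leaves intact. Compare receptor-expressing and control cells, each with and without YM, and ask whether the gap between them narrows. Constitutive effects can disappear under PMA, so if there is no gap to begin with, pilot 50 mM KCl, which is less well tested but largely spared.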